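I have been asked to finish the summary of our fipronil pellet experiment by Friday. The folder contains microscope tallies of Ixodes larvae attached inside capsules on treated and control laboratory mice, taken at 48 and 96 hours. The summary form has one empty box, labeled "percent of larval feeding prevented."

I cannot fill that box from these tallies. Subtracting them would flatter the pellets, because many feeders go unseen and dead larvae remain attached. Even a qualified 100% would mislead, so I will write that completed feeding was not measured.

I need a rerun with equally infested mice housed singly over water. From each mouse's recovered replete larvae, I will calculate 100 × (1 − treated mean / control mean), then repeat with nymphs about eight weeks later. I will also list individual yields, since one poorly dosed mouse could supply every survivor.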